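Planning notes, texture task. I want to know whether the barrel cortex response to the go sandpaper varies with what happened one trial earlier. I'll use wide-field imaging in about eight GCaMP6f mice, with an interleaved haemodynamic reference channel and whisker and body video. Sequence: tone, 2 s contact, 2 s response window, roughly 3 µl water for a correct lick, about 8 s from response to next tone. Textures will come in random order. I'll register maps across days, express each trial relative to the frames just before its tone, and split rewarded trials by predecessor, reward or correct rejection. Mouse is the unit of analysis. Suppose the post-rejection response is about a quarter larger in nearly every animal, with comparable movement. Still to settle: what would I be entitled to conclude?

Let's imagine the history effect turns out to be false despite clean reference and video checks. The step those checks could miss is baseline subtraction. If calcium fluorescence from the last reward lingers before the tone, we subtract too much, and the post-reward response looks smaller.

How much would we need? Taking a rough response of 4% ΔF/F against 5%, we need a full percentage point. A steady offset subtracts out, and raising the denominator by a few percent cannot produce a 25% difference. The leftover signal would have to fall by about a quarter of the response amplitude between baseline and touch. But GCaMP6f decays over a few hundred milliseconds, and drinking 3 µl takes roughly two or three seconds. That leaves around five seconds, or many decay constants, so very little should remain. Slower vascular signals are addressed by the reference channel, and prolonged licking would show on video. This explanation is unlikely, and we can confirm that from the pre-tone traces before subtraction.

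We should also ask what distinguishes the predecessors. A rewarded trial includes the go texture, licking and water, while a correct rejection includes the other texture and neither of the rest. Texture-specific adaptation, reward expectation or arousal could each carry the effect. That limits our account of its cause, but all are real effects of the preceding trial.

So we can conclude that the barrel cortex population response to the same go texture depends on trial history, being about 25% larger after a correct rejection than after a rewarded trial, with comparable measured movement. We cannot yet assign this specifically to reward, or say that the mouse uses it to decide.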